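Anyone running a flow cytometer would assume that a normal spread of cells across the division cycle means normal progress. But inhibit the protein-extracting enzyme p97 for several hours, and human cells appear to stall in every phase at once. The spread looks unchanged although hardly anything advances. A census tells you who is present, without telling you how fast they pass through.

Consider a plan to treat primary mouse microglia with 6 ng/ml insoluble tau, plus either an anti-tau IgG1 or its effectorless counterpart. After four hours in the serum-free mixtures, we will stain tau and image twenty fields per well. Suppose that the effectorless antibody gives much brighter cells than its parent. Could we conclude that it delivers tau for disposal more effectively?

You are taking a census again, and the number present rises whenever the stay lengthens. Think of the microglial interior as one phase, with tau entering by uptake and moving on by degradation. In the cell cycle, matched slowing hid a difference. Here the two rates can change unequally, so the ranking can actually reverse, and you could credit a backlog as a success.

In these cultures, an IgG1 with a working Fc can lower staining to around 0.3–0.7 of the isotype value. Removing Fcγ receptor binding pushes it to around twice that control, probably because complexes keep arriving but are poorly broken down. Brightness thus does not establish better uptake.

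Include a matched isotype, calculate the ratio of tau spot area per viable cell, and favour the antibody that lowers it across doses and three preparations. Confirm delivery to acidic compartments with pHrodo-labelled antibody, including wells without tau, since free antibody enters too. If you want to make a claim about uptake itself, also measure tau loss from the medium.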